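Counting lateral roots is meant to reveal how a chemical changes a seedling's branching. When Arabidopsis is moved onto the inhibitor fluridone, however, branches increase on the existing root and decrease on later growth. The total may barely move, so the zones are counted separately. Any sum of unlike parts can conceal a large change in one.

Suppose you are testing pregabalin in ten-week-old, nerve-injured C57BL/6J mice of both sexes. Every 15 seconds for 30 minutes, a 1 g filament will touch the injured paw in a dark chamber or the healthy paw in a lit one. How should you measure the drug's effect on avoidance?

Match the parts before choosing.

| Seedlings | Mice |
|---|---|
| Whole-root count | Whole-group average |
| Old and new zones | Males and females |
| Same zone in solvent controls | Same sex given vehicle |

Limited evidence shows that this protocol can move control males toward the light while failing in females, for unknown reasons, although total time in light looks similar. Equal pooling then halves the apparent benefit, making a useful drug seem weak. Unlike a root zone, a failed sex gives no answer even when scored alone, because it has no avoidance to reduce.

Plot each mouse's percent time in light in six five-minute bins, and take last minus first as its shift. Within each sex, confirm that vehicle mice prefer the dark overall but shift toward the light. Compare drug with vehicle where they do, and report "inconclusive" where they don't. Pool only if both sexes pass and behave alike.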